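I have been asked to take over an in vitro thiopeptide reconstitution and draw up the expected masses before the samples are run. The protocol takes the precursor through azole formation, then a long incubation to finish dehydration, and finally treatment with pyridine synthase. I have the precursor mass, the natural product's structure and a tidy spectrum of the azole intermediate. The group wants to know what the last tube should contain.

My first impulse is to copy the natural product's mass, but that assumes the dehydratase stops at the native pattern. Here it works with no macrocyclase to take its substrate away. In lactazole, that lets all five free serines react, correct azoles notwithstanding, and the product comes out 18 Da light. The heavy product belongs to a different schedule, in which dehydratase and macrocyclase arrive together after the azoles.

So I will count every remaining serine, consider the threonines, and subtract 18.011 Da per site from the azole intermediate. I want that linear mass measured before cyclization. Removing the leader amide and one more water then gives my neutral product.

My extraction list will cover this prediction, the native mass and a water either side, in 0.1 m/z windows, plus the leader amide and a broad precursor window. MS/MS can place any discrepancy.

I am extrapolating from one pathway, so I will request both staged schedules and an everything-together reaction, checking any apparent native product against a standard.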